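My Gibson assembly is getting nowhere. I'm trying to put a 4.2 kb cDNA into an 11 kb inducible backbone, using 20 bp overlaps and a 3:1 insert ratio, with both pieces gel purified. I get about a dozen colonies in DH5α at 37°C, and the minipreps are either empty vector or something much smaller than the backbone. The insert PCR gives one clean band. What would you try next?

The small plasmids suggest recombination, especially if the backbone is lentiviral, so switch to NEB Stable or Stbl3 at 30°C. In the same attempt:

- Cut the backbone to completion with two enzymes, or DpnI treat it if amplified, to reduce empty vector.
- Extend overlaps to 30 to 40 bp, avoiding repeats and checking that they match the cut ends.
- Column purify the insert, since gel extraction can hurt assembly.
- Use HiFi mix with 100 ng backbone and 75 ng insert (2:1 molar) for an hour at 50°C.

Include a backbone-only control, where similar colony counts mean background still dominates. Screen by junction PCR, including the small colonies, and sequence the whole plasmid. If that fails, use restriction ligation.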